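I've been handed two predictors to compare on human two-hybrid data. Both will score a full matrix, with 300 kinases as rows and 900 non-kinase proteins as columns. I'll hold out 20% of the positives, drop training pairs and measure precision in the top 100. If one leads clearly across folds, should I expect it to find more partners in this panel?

Ranking a full matrix makes me pause. If some entries are much easier than others, a method can score well through its appetite for those, and get credit for an ability it lacks.

With interaction predictors, the familiar culprit is the protein paired with itself. Homodimers are so common, relative to other pairings, that a model can top both cross-validation and a new assay while supplying almost no partners.

That requires the same protein to appear on both axes. My rows are all kinases and none of my columns is, so there isn't a self-pair among the 270,000 cells. Every hit is a partner. I'll rank the matrix as planned, take the clear leader, and expect it to find more partners among comparable untested pairs.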